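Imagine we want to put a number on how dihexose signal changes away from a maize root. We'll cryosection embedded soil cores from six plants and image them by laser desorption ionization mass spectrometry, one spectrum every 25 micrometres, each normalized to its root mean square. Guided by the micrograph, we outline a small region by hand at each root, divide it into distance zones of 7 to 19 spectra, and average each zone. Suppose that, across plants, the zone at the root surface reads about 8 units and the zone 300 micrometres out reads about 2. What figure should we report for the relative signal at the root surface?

The arithmetic is 8 divided by 2, and the question is whether sampling or normalization could have produced that contrast.

Each zone contains only 7 to 19 spectra, covering roughly 0.004 to 0.012 square millimetres, so including or missing one bright patch could shift its mean considerably. If pixel variation were as large as the mean, a zone average would be uncertain by roughly 25 to 40%, and more where neighbouring pixels are correlated. Across six plants, that becomes roughly 10 to 20%, well short of a fourfold difference. Creating the gradient would require outlines that repeatedly captured bright patches near roots and avoided them farther out. Because the outlines follow the micrograph rather than the ion image, such selection is unlikely. Their size and shape mainly affect precision.

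Root mean square normalization divides each dihexose intensity by a measure of its whole spectrum, which may change between the root surface and the soil. To explain the entire contrast, that denominator would have to be about four times larger at 300 micrometres. Nothing given suggests this, and abundant root-derived ions would tend to enlarge it near the root, compressing the ratio. Normalization and local differences in ion yield do prevent a direct conversion to concentration, but the quantity requested is relative signal.

The figure to report is therefore about fourfold: the normalized dihexose signal at the root surface is roughly 400% of that at 300 micrometres, equivalent to a 75% decline over that distance. The uncertainty should come from the six paired plant values, and the result should be described as a ratio of normalized signals in the sampled regions.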